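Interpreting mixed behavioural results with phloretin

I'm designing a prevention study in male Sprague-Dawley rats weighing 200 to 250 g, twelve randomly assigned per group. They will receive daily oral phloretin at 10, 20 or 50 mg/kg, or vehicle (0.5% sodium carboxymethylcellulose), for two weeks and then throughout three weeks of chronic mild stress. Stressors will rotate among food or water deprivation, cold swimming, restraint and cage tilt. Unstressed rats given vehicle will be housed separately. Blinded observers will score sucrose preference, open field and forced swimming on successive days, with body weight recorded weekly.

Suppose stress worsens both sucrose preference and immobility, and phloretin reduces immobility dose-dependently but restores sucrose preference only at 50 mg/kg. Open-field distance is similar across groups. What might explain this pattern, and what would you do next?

Sucrose preference starts as fluid lost from two bottles, so it helps to follow that fluid. Some drips away, and some is drunk from thirst or hunger, especially after deprivation. Ordinary leakage adds noise without favouring one dose, and deprivation is shared by the stressed groups. The swallowed sucrose is then split into glucose and fructose and absorbed, and here phloretin could intervene because it inhibits sugar transporters, including GLUT2. Gut concentrations at 50 mg/kg could be sufficient, leaving some sugar to ferment, although rapid conjugation makes substantial urinary glucose loss less likely. To mimic rescue, however, this would have to make rats seek considerably more sucrose. A typical 1% solution supplies few calories and is chosen mainly for taste, and poorer absorption should, if anything, weaken its reward. I would take this seriously only if the top dose also impaired weight gain or increased eating or drinking.

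The carboxymethylcellulose largely stays in the gut, where it can affect mucus and microbes. At a usual gavage volume, you would give roughly 25 to 50 mg/kg daily, a small exposure. Every group receives it, so a baseline shift cannot explain the dose response, and your stress effect shows that the tests retain useful range.

Reduced immobility could reflect stimulation, but an effect large enough to do that would probably increase open-field distance too.

The likeliest explanation is a real protective effect measured by two tests with different sensitivities. Sucrose preference is noisy and bounded, so partial benefits at 10 and 20 mg/kg could easily be missed with twelve rats, and the pattern needn't imply separate mechanisms. I would examine the dose trend and absolute sucrose and water intakes, then confirm 50 mg/kg alongside an intermediate dose, adding an unstressed phloretin group and a calorie-free reward measure such as saccharin preference.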